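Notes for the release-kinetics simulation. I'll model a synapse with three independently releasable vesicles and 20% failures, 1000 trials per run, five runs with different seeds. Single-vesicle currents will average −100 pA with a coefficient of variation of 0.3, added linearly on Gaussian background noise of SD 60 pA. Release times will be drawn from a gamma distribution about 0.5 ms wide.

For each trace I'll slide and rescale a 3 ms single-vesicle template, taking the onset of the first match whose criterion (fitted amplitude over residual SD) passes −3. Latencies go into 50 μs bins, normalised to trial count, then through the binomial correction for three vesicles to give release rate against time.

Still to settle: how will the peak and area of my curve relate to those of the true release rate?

Let's get the true answer first. With 20% failures, each vesicle releases with probability 1 − 0.2^(1/3), or 0.415, so the true area is about 1.25 vesicles per trial. About 43% of trials contain one vesicle, 30% contain two and 7% contain three.

Now we ask what the threshold does besides rejecting noise. Our criterion divides fitted amplitude by residual SD, and that stays near 60 pA even for a perfect fit. A longer template improves the amplitude estimate but does not shrink this denominator. Passing −3 therefore takes about −180 pA, whereas an average vesicle scores only −1.7. With an amplitude SD of 30 pA plus some fitting noise, only a few percent of single events pass at best.

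Linear summation then decides what we see. Pairs average −200 pA, so roughly half pass, and most triples do. We detect events in roughly 20–30% of trials instead of 80%. The template also favours closely timed releases, since staggered ones fit worse, and it assigns a compound event an onset that need not be the first vesicle's. That distorts the shape, though the lost counts are the larger problem.

Normalising to trial count records every miss as a failure, and the binomial correction cannot restore those events. With 25% detected, it returns an area of 3 × (1 − 0.75^(1/3)), or about 0.27.

So both peak and area will be far too low. We should expect roughly a fifth to a quarter of the true area, and a peak several times too small, with its exact height and timing depending on the waveform. All five seeds will share this bias. We should lower the noise to about 15 pA, or use amplitude over its standard error with a threshold calibrated on noise-only traces, then check detected latencies against the known release times.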